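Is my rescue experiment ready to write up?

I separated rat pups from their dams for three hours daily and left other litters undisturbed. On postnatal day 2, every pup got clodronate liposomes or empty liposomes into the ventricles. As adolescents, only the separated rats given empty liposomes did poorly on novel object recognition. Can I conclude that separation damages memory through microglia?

Best answer: Add saline and uninjected groups under both rearing conditions first. Empty liposomes can alter newborn microglia, and anesthesia and injection are challenges too, so clodronate may have prevented a deficit your procedure helped create. That possibility is unproven, but testable. Calculate separated minus undisturbed means within each treatment and sex, then compare those differences with confidence intervals. Similar deficits in all three controls, shrinking with clodronate, would support your conclusion. Meanwhile, report that depletion prevented a deficit seen in rats given empty liposomes, which may require the combined challenge.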